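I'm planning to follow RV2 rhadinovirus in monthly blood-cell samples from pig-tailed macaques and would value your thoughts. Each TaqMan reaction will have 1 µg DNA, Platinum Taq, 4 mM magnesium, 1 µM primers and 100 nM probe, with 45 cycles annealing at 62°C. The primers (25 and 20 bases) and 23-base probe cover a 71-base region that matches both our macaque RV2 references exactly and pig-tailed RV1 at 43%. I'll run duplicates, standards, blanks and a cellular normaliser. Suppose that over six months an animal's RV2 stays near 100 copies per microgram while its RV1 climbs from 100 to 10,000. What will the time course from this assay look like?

The thing to work out is whether the rising RV1 could affect the RV2 signal, since by month six it will be in a hundredfold excess. Your primers and probe occupy 68 of the 71 bases, so the differences must fall almost entirely within their binding sites. At 43% identity, that is about 40 mismatches, or roughly a dozen per oligonucleotide if they are evenly spread. Your magnesium and primer concentrations are fairly generous and might let a few mismatches through, but nowhere near that many at 62°C. A false signal would need both primers to extend and the probe to bind, so even 45 cycles should produce nothing from RV1.

Could it suppress the real reaction instead? It would have to consume reagents, and a template that isn't amplifying won't do that. Ten thousand viral genomes amount to only a couple of picograms in your microgram of DNA.

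That leaves ordinary measurement scatter. About 100 copies per reaction is comfortably measurable, with sampling noise of roughly 10% per well and some further variation between extractions and runs. Your standards and normaliser will account for much of the latter. A microgram represents roughly 150,000 cells, so the load is around 650 to 700 copies per million cells.

The time course should be essentially flat at about 100 RV2 copies per microgram for all six months, with small fluctuations and no rise tracking RV1.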